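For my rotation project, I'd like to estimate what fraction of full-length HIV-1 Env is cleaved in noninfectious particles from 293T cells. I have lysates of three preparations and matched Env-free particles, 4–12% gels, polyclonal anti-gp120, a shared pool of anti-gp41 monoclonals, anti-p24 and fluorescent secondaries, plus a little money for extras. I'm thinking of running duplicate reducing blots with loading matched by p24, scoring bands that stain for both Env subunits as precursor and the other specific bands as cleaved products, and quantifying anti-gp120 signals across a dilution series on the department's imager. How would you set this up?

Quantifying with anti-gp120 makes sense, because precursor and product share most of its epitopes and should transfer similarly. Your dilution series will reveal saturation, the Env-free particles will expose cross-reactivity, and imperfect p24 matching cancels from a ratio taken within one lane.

The scoring rule is less secure, because any band the pool misses becomes a cleaved product by default. Could a band contain gp41 sequence and still fail to stain? Logic only raises that possibility, and pooling antibodies would seem to cover it. It took experiments, so far few, to suggest that a pool can light up free gp41 while missing a band near 140 kDa that is probably uncleaved Env. The cause is unknown and your strain may differ, but the risk is overstating cleavage by that band's whole share.

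I would buy PNGase F so that backbone size settles the assignment. Denature and reduce each lysate, add NP-40, digest fully, and run it beside a mock digest. With anti-gp120, count a product near 90 kDa as precursor even if the pool leaves it blank, and one near 60 kDa as gp120. Divide the lower signal by their sum at linear dilutions, and report that approximate fraction for each preparation.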